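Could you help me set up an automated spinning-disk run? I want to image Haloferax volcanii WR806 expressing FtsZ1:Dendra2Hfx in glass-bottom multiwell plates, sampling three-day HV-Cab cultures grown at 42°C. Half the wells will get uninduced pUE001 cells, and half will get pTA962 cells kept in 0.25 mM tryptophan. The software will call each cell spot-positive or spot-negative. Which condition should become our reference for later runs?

Have the software export spot intensity, area and count too, using one exposure that detects faint spots without clipping bright ones. A yes-or-no call makes these conditions look alike. Yet pUE001 cells contain several little spots, about a tenth as bright as the lone pTA962 focus, and lose them within 12 hours of tryptophan-free regrowth. Foci remain common in induced pTA962 cells even at 18 hours. For your reference wells, keep pUE001 cells without tryptophan from the preculture onward, and give them 12 to 18 hours in fresh medium before loading.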